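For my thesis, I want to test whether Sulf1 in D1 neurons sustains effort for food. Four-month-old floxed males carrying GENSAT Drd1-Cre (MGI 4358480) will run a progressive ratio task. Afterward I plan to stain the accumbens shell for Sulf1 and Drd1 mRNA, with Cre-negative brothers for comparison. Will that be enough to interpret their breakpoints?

Your panel has no Drd2 probe. That matters because this driver and allele leave most D2 neurons, like most D1 neurons, below the Sulf1 detection cutoff in the adult male shell. Your planned stain could look convincing while missing that loss. Add Drd2, aim the Sulf1 probe at the deleted exons, and include germline nulls. Stain all three genotypes together and count both cell types blind. D1 cells should match nulls and D2 cells should match controls before you claim selectivity. If both drop, report the breakpoints without attributing them solely to D1 neurons.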